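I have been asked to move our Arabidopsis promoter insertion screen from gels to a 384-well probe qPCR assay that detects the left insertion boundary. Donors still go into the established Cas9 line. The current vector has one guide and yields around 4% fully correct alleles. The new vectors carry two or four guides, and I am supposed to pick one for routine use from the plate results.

Keep the one-guide vector unless another beats it on complete alleles. That has to be my default, because adding guides to an efficient one can leave cutting unchanged and cost most of the precise events. My probe sees only a junction, so the plates could look equally good throughout.

I will retest positive wells with primers outside both arms, count correct full-length products per transformant screened, and compare vectors by Fisher's exact test. Reports are sparse and conflicting, so I will transform the original in parallel to check our own locus.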